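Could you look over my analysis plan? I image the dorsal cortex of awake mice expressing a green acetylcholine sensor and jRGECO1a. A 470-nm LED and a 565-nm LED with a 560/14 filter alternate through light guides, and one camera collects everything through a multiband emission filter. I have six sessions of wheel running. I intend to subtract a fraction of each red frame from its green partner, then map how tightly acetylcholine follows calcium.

Check the red frames before you subtract them from anything. Phosphor-converted 565-nm LEDs have a second peak near 425 nm, which can pass a 560/14 filter and excite your acetylcholine sensor. Your emission filter admits the resulting green light, potentially inflating the very correlation you want to map.

1. Compare the LED's full spectrum with the filter's blocking range. Your light guides have no dichroic to remove violet.
2. Add a 450-nm longpass to the 565-nm excitation path.
3. Image a green-only mouse with and without it, since the leak's size is not established. If the 565-nm frames dim beyond ordinary transmission loss, repeat your sessions with the longpass fitted.
4. Image purified green protein, red protein and buffer across several powers and exposures. At your settings, C is the red protein's slope of blank-subtracted F470 against F565.
5. If red contamination is appreciable beside your green signal, compute F470 − C × F565 before ΔF/F.

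Try neighboring values of C, watching for a negative zero-lag dip in the cross-correlation, which suggests oversubtraction. Don't aim for zero correlation, because acetylcholine and calcium really do covary.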